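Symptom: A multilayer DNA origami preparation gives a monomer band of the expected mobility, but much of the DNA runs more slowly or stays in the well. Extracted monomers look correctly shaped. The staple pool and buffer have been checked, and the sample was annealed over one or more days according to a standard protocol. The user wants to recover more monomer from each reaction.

Restrict the anneal to the temperatures at which the design actually folds, and remove the slow tail below them. Folding can be complete in 1–4 hours, after which warmth seems chiefly to promote association. Extending the ramp is therefore a poor remedy.

To find those temperatures, monitor the ordinary mixture in a fluorometer with both monochromators at about 350 nm, correcting any offset. After denaturation at 65–67 °C, cool in 1 °C steps of about 30 minutes. Strong increases in scattering identify the window, although high initial readings may be bubbles. Match each dwell to the plateau time, from 10–30 minutes up to about an hour. Run 67 °C for 15 minutes, the window, and rapid cooling to 4 °C.

Without an instrument, use a window established for that design. For square-lattice strut designs, try 65 to 58 °C at 30 minutes per degree, knowing that this misses structures that fold lower.

Support for this fix is qualitative, so repeat the gel and imaging. If folding is incomplete, revisit the window and dwells. If multimers persist, trim warm time below the window.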